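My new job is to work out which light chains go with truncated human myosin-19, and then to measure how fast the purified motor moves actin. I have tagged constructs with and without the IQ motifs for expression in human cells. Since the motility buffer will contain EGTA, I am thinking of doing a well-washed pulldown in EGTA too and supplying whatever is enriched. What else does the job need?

A quick answer would name RLC12B alone and leave me with a slow motor. That pulldown doesn't enrich calmodulin, yet purified myosin-19 needs it for full speed even in EGTA.

So I need parallel pulldowns in 1 mM EGTA and 1 mm calcium, each against the IQ-free construct, keeping hits from either. Calcium brings out calmodulin. I mustn't then add both chains in excess, because extra RLC12B slows the calmodulin-supplemented motor. I'll measure gliding in EGTA with 4 µM added calmodulin and leave the RLC12B stock in the freezer.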